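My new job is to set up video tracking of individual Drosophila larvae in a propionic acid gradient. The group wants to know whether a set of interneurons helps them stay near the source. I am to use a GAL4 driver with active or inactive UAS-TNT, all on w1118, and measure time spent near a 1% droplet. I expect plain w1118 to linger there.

What would convince me that less lingering came from silencing? In group choice tests with these TNT stocks and this dose, controls can lose attraction despite backcrossing, even while w1118 responds maximally. My arena and readout differ, so I take that as a reason to check. If the active stock impairs attraction unaided, which is one possibility, my two planned groups would differ even if the interneurons did nothing. Background or batch differences could mislead me too.

First, I need four genotypes on the same background. I will keep the two driver crosses and add each TNT line crossed to w1118. The driverless active cross is the addition that matters most.

Second, I will standardize the recordings, using foraging third instars at 90–100 hours after egg laying for five minutes. My score will be (O − S)/(O + S), with O and S being seconds in equal odor and solvent zones. The plate assay's 20 plates of 50 larvae won't transfer directly, because each animal is now one replicate. I will set numbers from pilot variability.

Third, that pilot will compare w1118 with all three controls. If they match, 1% stays. If any is weak, a stronger source is my best bet, and I will pick the lowest dose that clearly attracts all three. Since 5% is workable on choice plates, it belongs in my series.

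Fourth, I will lock the dose, interleave all four genotypes in every session, and analyze scores by ANOVA with post-hoc tests.

Finally, I will confirm that another driver with active TNT leaves attraction normal, and try a second tool, such as a suitable mutant, if we have one.

I will say that these interneurons contribute, at this dose only, if silenced animals score below both the driverless active animals and those with driver and inactive TNT. All four crosses go on this week's schedule.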